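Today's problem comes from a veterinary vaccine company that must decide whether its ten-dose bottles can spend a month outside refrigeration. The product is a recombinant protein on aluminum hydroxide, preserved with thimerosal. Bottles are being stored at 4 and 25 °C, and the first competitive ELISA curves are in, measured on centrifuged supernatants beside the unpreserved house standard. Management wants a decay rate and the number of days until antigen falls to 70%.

Before we fit any decay rate, we need to trust the percentages going into it. Ask yourselves what survives the spin. Free antibody does, and so does thimerosal. On the antigen-coated plate, it can pull down the maximum signal and change the slope, seemingly by acting on the coating or antibody. Pale wells mean plenty of antigen in this assay, so the house standard could lead us to promise too many days. Dividing by day zero may not rescue us when the shapes differ.

So our first and most important move is to make an unstressed reference with the same antigen, adjuvant, buffer and thimerosal as the bottles. Ordinarily, refrigerated product serves. Over a long study it may decay too, so consider formulating a fresh reference from stable bulk each assay day, adding thimerosal at a fixed interval before testing. That extension is sensible but untested. Read both storage groups against it, and watch whether the fresh curves stay consistent.

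Second, process reference and samples together. Block, dilute identically, rotate with antibody overnight in the cold, spin and plate the supernatants.

Third, fit the reference with a four-parameter logistic curve against nominal concentration. Freeze its plateaus and slope, and fit each sample's midpoint. Percent remaining, P, is 100 times the reference midpoint divided by the sample midpoint. Earlier time points without a matched reference may need repeating.

Fourth, validate. The support for this approach comes from brief heating on aluminum phosphate, so our product needs its own checks: matching curve shapes, 80–120% recovery of known dilutions and relative standard deviations no greater than 20%. Include antigen-free placebo dilutions and an unpreserved arm with its own reference, since matching hides immediate preservative damage.

Finally, plot ln(P) against days, using values above the quantification limit. If the line is straight, its slope is −k, and the time from 100% to 70% is ln(100/70)/k. Base the allowance on that time's lower confidence bound.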